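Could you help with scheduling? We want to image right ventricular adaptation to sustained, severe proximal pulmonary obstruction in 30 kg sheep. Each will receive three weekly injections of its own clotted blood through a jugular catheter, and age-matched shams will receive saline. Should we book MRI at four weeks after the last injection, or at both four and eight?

Growth could confound serial heart measurements, but your matched shams cover that. Both schedules, though, assume that the load outlasts the wait. A blockage made of something the body digests tends to fade, so later measurements may capture less of the stimulus.

In pigs, autologous clot dissolves and pressure usually undershoots. I suspect the same in sheep, in which case a ventricle that looks better at eight weeks might be called adapted when it has merely been unloaded.

Before booking, pilot long silk alongside your clot. In young pigs, silk alone lodges durably in the large arteries, probably by tangling, and gives a mean pressure near 50 mmHg four weeks after the final session. The recipe is 15–30 size 0 strands of 15 cm per weekly session, flushed individually with saline, going left, right, left and sparing the right cranial lobe. For sheep, map the branches first and dose against pressure and cardiac output. Book the main series once four-week angiography and catheterization confirm that plugs and pressure persist.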